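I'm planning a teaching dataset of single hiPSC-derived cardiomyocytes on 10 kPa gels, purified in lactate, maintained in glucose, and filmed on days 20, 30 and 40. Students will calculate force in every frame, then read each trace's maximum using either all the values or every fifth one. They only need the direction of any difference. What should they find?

Several weeks in one medium gives me pause, because conditions that suit young cultures can serve older ones badly. Cardiomyocytes put back in glucose can start out stronger, then fade and die sooner, particularly on stiff gels, while continued lactate can sustain them through day 40. Other labs have mixed results, so anyone studying force against age should check both media over the full period.

To mislead your students, though, that decline would have to differ between the things being compared, and both numbers come from the same trace. However weak the cell, the maximum of a subset cannot exceed that of the whole. They should find equal or lower peaks with sparse sampling at every age. Go ahead with your glucose medium.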